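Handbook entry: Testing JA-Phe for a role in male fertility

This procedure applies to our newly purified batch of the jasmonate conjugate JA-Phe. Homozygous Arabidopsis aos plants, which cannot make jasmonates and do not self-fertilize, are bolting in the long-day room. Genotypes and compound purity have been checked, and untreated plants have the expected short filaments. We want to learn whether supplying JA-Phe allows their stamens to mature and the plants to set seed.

The customary test is to spray the compound, use methyl jasmonate (MeJA) as the positive control and count siliques, but this makes even the true hormone, JA-Ile, look inactive. MeJA rescues dependably, free jasmonic acid poorly and sprayed JA-Ile hardly ever. Conjugates may not reach anthers in closed buds. That explanation is inferred and the evidence is limited, so check your own formulation.

1. **Run a pilot without JA-Phe.** Give daily sprays of vehicle (0.1% Tween-20), 440 µM MeJA or 500 µM JA-Ile to six or more plants each for fourteen days. Isolate the MeJA group, since the ester is volatile. MeJA failure means the experiment needs troubleshooting.
2. **Do not proceed to rescue tests until JA-Ile works reproducibly.** This step matters most, because it shows that an active conjugate can be detected. Expect to change methods. Dipping or using 1 mM is unlikely to suffice. Placing solution inside buds, or measuring COI1–JAZ binding across several JAZ proteins, is reasonable but unvalidated for this purpose.
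3. **Do not accept flower extracts as a shortcut.** Flowers can hold metabolites, and even roughly normal JA-Ile levels, while remaining sterile.
4. **Apply JA-Phe by the successful route.** Repeat all three controls alongside it so that the treatments are comparable.
5. **Treat aos gh3.10 jar1 as well.** Unlike aos, it makes no detectable JA-Ile from liberated jasmonic acid. Verify this by LC-MS, setting background with extraction blanks and untreated aos.
6. **Log both responders and siliques per plant.** A lone silique that never recurs is not evidence of rescue.
7. **Interpret against JA-Ile.** If both conjugates fail, enter "inconclusive." If only JA-Phe fails, its activity or delivery is lower. Rescue confined to aos points to conversion into JA-Ile. Triple-mutant rescue suggests independence from JA-Ile, but may reflect another metabolite. MeJA also gives slight rescue there.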